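What does a change in fluorescence prove? In gels of silk and tissue matrix, it is taken to measure crosslinking. Yet the reagents also dim the matrix's native glow, possibly by oxidising it, so real crosslinking can register as a loss.

In calcium imaging through a mouse's skull, brightening is taken to mean neural firing. Yet running can cause it independently of calcium, perhaps as constricting vessels remove light-absorbing blood. In each case, something besides the target alters the recorded light.

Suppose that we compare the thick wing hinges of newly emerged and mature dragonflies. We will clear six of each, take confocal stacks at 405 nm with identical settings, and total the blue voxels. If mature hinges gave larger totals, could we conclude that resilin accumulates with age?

We could not. Resilin is the target here, but cuticle, like the matrix or blood, may affect the reading independently. In adult froghopper and planthopper energy stores, it fluoresces blue at 405 nm and defeats separation by confocal autofluorescence. If dragonfly cuticle does too, its thickening could pass for new resilin.

In those insects, the solution is to stain resilin with Acridine Orange. Try 0.01 mg/ml overnight in PBS with 1% Triton X-100, before clearing. Record the dye at 488 nm excitation and 520–580 nm emission, and cuticle at 405 nm and 410–465 nm. Validate the stain at both ages against wide-field ultraviolet photographs taken beforehand. If they agree, real accumulation should appear as a larger stained volume.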